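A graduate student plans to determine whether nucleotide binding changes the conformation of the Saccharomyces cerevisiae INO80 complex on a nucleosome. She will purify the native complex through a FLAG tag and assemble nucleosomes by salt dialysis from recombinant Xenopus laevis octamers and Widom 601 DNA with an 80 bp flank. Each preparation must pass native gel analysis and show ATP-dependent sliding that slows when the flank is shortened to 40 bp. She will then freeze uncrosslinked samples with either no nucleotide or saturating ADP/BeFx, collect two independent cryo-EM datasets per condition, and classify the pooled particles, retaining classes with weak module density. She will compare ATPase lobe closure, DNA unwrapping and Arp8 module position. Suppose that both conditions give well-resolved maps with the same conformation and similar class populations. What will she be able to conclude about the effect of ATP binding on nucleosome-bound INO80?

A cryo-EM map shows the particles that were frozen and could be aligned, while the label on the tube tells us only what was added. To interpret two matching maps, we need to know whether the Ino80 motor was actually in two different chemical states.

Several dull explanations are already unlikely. The enzyme is active, no crosslinker holds it still, and occupancy can be inspected in the motor pocket. But suppose the pockets do differ. Could something common to both samples keep the complex from responding?

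The nucleosome is a candidate, because she is pairing a yeast remodeler with frog histones. Their sequences have diverged from those of yeast, and a remodeler works through its contacts with the octamer. An imperfect fit might make the activated conformation so rare that both maps show the same ground state. Her sliding test would not exclude this. It compares two flank lengths on the same histones, and both rates could be far below normal while their ratio looks healthy.

Matching maps would therefore support only the narrow claim that ADP/BeFx produces no visible change on Xenopus nucleosomes, leaving the effect on yeast chromatin open. I would have her switch to recombinant yeast histones for the comparison with and without nucleotide. Measuring sliding on both kinds of nucleosome under identical conditions first would show cheaply whether the mismatch handicaps the enzyme.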